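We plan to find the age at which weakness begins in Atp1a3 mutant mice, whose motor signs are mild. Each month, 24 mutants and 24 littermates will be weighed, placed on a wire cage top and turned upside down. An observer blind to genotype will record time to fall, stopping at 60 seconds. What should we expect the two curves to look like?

Your stopwatch records an outcome that can be reached in several ways. When one way fails and another takes over, the outcome holds steady and the loss goes unseen. Microbiologists meet this when they delete a bacterial defence against foreign DNA: the deletion can awaken a second defence, so DNA is still excluded and the first seems useless.

Here the failing route is grip, and the bars offer other means of support. Your curves could overlap well after weakness begins, making you date its onset too late.

Impaired mice can hang as long as healthy ones, probably because they keep still, hook their hind paws and wrap their tails around the bars. The evidence comes from one line, but no sample size would make equal times exclude a large deficit. Film each session and score those three behaviours. Also give three 60-second trials on a metal rod, 3 mm thick and about 90 cm long, fixed between posts 60 cm above padding. Record time to fall and whether each mouse lifts its hind paws and travels, counting arrival at a post as success. Look for onset in those measures.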